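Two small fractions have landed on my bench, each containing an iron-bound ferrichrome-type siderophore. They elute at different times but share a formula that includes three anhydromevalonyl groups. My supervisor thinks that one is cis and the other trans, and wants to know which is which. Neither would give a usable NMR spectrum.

Fragmenting these intact would just give me two similar spectra. The distinction emerges without the metal, so I will treat aliquots with 8-hydroxyquinoline, confirm the 52.91 Da decrease, and fragment each iron-free [M+H]⁺. Trans should show abundant loss of a ring hydroxyornithine, 130.074 Da, with its acyl groups all still attached. Cis should chiefly lose one, two and three acyl units of 112.052 Da. I must not mistake its minor 130.063 Da loss for the trans marker. The rule has little validation, so I will check doubtful patterns against standards.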